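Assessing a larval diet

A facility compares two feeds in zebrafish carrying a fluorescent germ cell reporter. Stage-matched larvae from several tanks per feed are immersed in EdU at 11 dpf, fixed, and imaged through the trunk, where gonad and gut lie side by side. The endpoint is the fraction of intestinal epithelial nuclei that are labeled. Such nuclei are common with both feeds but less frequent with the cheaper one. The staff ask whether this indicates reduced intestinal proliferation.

The ordinary interpretation applies, provided the difference holds across tanks. EdU immersion becomes doubtful at this stage when the target is the germ line, which can expand without labeling while surrounding tissues stain well. Amplified phospho-histone H3 staining is then the better readout. Reports of that failure are inconsistent, and anyone studying germ cells should check for it by pairing EdU with cell counts at successive ages.

Here the target is intestinal epithelium. This somatic tissue incorporates EdU readily and has visibly done so under both diets. The reporter and the neighboring gonad play no part in the endpoint, so there is no reason to change assays.

Select the same intestinal segment in every larva, apply one intensity threshold, and score with the feed concealed. Divide labeled epithelial nuclei by all epithelial nuclei and multiply by 100. Because feed is assigned by tank, average the larvae within each tank before comparing diets. A consistently lower value supports reduced proliferation in the intestine on the cheaper feed.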